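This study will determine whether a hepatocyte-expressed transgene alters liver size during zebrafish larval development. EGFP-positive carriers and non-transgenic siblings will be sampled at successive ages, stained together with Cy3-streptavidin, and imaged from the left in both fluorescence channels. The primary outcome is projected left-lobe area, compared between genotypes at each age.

Conventional tracing of Cy3 throughout could exaggerate shrinkage, because disturbed hepatocytes can lose biotin-dependent staining while sibling livers retain it. Unless staining remains complete, we will therefore measure carriers by EGFP and siblings by Cy3 at all ages.

First, carriers at an age showing both signals will be traced independently in each. Acceptance requires size-independent EGFP/Cy3 area ratios whose geometric mean has confidence limits near one relative to the target effect. Otherwise, histology will be used. Because later agreement is unverified, selected older livers will be examined anatomically.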